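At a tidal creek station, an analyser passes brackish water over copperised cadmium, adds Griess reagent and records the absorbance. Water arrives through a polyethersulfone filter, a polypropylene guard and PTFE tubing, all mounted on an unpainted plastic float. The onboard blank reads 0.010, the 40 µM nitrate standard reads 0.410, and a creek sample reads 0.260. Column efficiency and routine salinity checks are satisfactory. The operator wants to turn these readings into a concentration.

The usual approach scales the sample against the standard, and its weakness is that onboard standards miss anything the intake adds.

To see when that matters, follow the signal. Nitrate becomes nitrite, then a diazonium intermediate, then dye. Absorbance is proportional to dye, so the standard gives S = B + kC₀, where B is the blank, k the sensitivity and C₀ its concentration. A sample gives A = B + fkC, where f is its relative colour yield. Dividing the blank-corrected signals gives:

C = C₀(A − B)/[f(S − B)].

Ordinary calibration assumes f = 1. Copper intake parts in brackish, thiol-bearing water can push f far lower, probably because Cu(I) decomposes the intermediate.

Here, everything at the intake is plastic. The column's copper should remain metallic because cadmium corrodes preferentially, and normal background copper is too dilute to matter. We therefore take f = 1:

C = 40 × 0.250/0.400 = 25 µM.

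Report 25 µM nitrate plus nitrite, subtracting separately measured nitrite if nitrate alone is wanted.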